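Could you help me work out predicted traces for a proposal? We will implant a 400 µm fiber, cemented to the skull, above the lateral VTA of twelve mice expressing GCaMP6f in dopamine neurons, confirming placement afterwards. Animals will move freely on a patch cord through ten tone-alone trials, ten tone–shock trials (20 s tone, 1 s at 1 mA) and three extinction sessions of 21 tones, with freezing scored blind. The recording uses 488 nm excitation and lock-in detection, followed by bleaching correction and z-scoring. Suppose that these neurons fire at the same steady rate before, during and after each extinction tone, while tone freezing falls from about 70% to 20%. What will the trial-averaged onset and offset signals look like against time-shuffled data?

I start with what the indicator sees. Steady firing across many dopamine neurons gives steady average calcium, so GCaMP6f has nothing to report at tone onset or offset. Spontaneous fluctuations will appear on single trials but shrink with averaging, by roughly fourfold to fivefold over 21 tones and further across twelve mice.

What makes me pause is that movement is tied to the tone. Mice stop when it starts and may move when it ends, and lock-in detection rejects room light but cannot remove fluorescence changes from a bending cable or shifting tissue. A consistent artifact would survive averaging, and shuffling would not expose it.

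How large is that likely to be? The fiber moves with the skull, the VTA lies deep, and I would expect displacements of roughly micrometres against a collection region hundreds of micrometres across. Nearly the same cells stay in view. With a well-seated connector, cable effects should be small and mostly variable in sign, and freezing transitions are gentle and scattered over seconds. To mimic a response, they would need a repeatable direction and timing across mice. The violent movement caused by shock is absent during extinction. Blood volume changes could add a small, slow ripple, which z-scoring might make visible in a quiet recording, but I would not predict a clear transient from them.

I would therefore draw both onset and offset averages as essentially flat, near zero z and overlapping the shuffled band, in all three sessions despite freezing falling from 70% to 20%. About 5% of time points will stray outside a pointwise 95% band by chance, often in short runs. I would draw no onset dip, offset peak or trend with extinction. A reference channel or GFP-only mice would help validate any small deflection in the real data.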